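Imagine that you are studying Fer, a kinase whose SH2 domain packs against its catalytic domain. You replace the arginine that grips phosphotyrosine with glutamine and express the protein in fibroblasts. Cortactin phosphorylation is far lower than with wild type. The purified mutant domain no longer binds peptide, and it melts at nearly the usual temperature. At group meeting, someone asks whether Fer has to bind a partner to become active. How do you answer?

Compare ¹H-¹⁵N HSQC spectra of the two ¹⁵N-labelled SH2 domains before answering, under identical conditions and with no ligand in either tube. Find the peaks that move or disappear, and locate their residues on an active-state model. Why bother? A domain can melt normally even though its kinase-activating face has been disturbed. If only the pocket changes, lost binding is a reasonable explanation. If that face changes too, you have two candidate causes, and your fibroblasts cannot distinguish them. Evidence for such spreading is limited, so let your own spectra decide.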